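When does tidying a sample change the answer? In my reading on food bacteria, primers for the gene gyrB also amplify its relative parE. Some species yield mostly parE, so deleting those reads as off-target makes them look scarce and inflates the share of others.

Retinal dissection removes the edge, where cells are sparse. The remaining tissue gives too low a total and too high a density, however well it is counted. Both procedures discard something unlike what they retain.

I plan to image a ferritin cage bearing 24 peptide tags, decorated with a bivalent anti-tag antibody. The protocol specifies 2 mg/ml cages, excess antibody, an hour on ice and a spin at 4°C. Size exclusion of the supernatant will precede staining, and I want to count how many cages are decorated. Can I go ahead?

My pellet could be the deleted reads or the missing edge. If decorated cages precipitate preferentially, I'll recover too few and underestimate decoration. Unlike reads, though, they must be physically restored before I can count them.

There is a useful precedent. BAFF 60-mer with excess atacicept, a bivalent receptor fusion, precipitates almost completely on ice but redissolves at room temperature into intact, coated particles. Its mechanism is unknown, so I can't assume that my cages will follow.

First I'll chill and rewarm an aliquot, and compare pellet and supernatant on a gel. If a precipitate forms and clears, I'll keep it, dissolve it at room temperature and run the column there, including any cages from the supernatant. I won't diagnose irreversible crosslinking before trying warmth.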